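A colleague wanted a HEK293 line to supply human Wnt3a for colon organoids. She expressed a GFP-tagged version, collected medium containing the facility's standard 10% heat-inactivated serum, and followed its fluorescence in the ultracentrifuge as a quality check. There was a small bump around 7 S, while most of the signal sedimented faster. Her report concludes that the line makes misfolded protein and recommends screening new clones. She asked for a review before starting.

Profiles like this arise when secreted Wnt3a finds too little functional afamin, the serum carrier with which it sediments near 7 S. Inactivating serum at 56 °C weakens formation of that complex while large Wnt assemblies persist. New clones grown in the same medium could therefore look just the same.

She should keep the line and obtain an unheated lot of serum. Before culture, she should heat part of it, then collect media made with the unheated portion, the heated portion, and the heated portion plus purified afamin. Each should be run unconcentrated and without detergent. If the 7 S fraction of total area falls with heating and returns with afamin, the serum explains the small bump.

The misfolding verdict also needs evidence. Large forms account for around half the signal even with good carrier, and they appear able to signal. She should measure Wnt reporter activity per unit of background-subtracted GFP fluorescence before rejecting anything. These expectations rest mainly on tagged mouse Wnt3a from L cells, so her three cultures will also test whether they extend to the human protein.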